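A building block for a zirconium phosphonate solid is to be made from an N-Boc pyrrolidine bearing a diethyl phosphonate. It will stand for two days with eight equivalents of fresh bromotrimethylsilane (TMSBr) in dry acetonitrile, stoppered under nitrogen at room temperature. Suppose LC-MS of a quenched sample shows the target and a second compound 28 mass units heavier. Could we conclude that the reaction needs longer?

The usual worry is that moisture has destroyed the reagent, but a fresh excess under dry nitrogen makes that unlikely. More significant is that a sensitive group is uncovered in a mixture that is still reactive. Products left in such surroundings can change again, and the new form is easily misnamed. Iron added to assist an oxygenase, for example, can turn its peroxide product into an isomer of identical mass, probably by breaking the oxygen–oxygen bond.

Here the reactive bystander is ethyl bromide, released twice over from each diester, and its potential target is the pyrrolidine nitrogen. N-ethyl product weighs exactly as much as the half-cleaved monoethyl ester. Calling the peak unfinished material could therefore prompt a longer reaction that consumes more of the target.

The mass alone supports no such conclusion. Desalt and examine the methylene protons, expected near 3.2 ppm for N-ethyl and 3.9 ppm for O-ethyl. Ethyl bromide can alkylate the amine at room temperature even without added base, because silyl deprotection need not supply enough acid to protect it. To prevent this, have both 3-mercaptopropyl silica and triethylamine present before the TMSBr, initially at three to four equivalents of thiol and six of base, with the TMSBr reduced to about five. Base alone could make matters worse. Since experience is confined to piperidines, test a small portion, and if N-ethyl signals persist, use more thiol and less time.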